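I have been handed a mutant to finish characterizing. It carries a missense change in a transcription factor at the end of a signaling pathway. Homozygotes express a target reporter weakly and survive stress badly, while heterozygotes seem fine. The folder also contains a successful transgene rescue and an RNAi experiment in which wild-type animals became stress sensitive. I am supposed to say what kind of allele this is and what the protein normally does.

My first thought is a broken activator, but would anything here differ if the protein were a repressor that the signal could no longer flip into an activator? A normal copy might outcompete it, explaining the heterozygotes and the rescue. RNAi would still hurt survival by preventing induction. So the folder cannot decide this.

I need to take the mutant protein away. I will run RNAi and empty vector on both genotypes and score expression and survival separately. A reporter that comes back in the mutant means the product itself causes the defect. Survival may stay fairly poor, since it should only approach the null's. No change tells me nothing until I verify knockdown.

For the normal role I need nulls, ideally two, with several endogenous targets measured before and after stimulation. I will also cross a null into an upstream pathway null. Restored basal expression there, plus lost induction in the single null, would support a switch.

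I will write "loss of function" only if the allele is never worse than the null and effective knockdown fails to revert it.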